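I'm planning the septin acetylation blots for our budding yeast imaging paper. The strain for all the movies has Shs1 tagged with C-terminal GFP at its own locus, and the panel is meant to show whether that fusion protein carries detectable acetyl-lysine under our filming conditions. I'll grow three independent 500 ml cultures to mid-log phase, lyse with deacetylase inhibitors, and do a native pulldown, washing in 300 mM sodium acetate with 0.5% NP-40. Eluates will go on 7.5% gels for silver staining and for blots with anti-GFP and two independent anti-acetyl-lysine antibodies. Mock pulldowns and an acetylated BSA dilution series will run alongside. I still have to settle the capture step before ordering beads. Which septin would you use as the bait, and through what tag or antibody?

Your panel asks about the Shs1 fusion itself, so the best capture is the one that puts the most of that protein in the lane. Shs1 and Cdc11 compete for the ends of the septin octamer, which means Cdc11 as bait would favor rods with less Shs1. A core subunit such as Cdc10 would recover both kinds, but would miss free Shs1 and require another antibody or a change to the strain you filmed. The GFP already gives you a direct handle.

A 500 ml mid-log culture should contain something like a few micrograms of the fusion, which is within the capacity of an ordinary portion of GFP nanobody beads. Beyond that, extra resin would mostly add background. The nanobody should hold well in 300 mM sodium acetate and 0.5% NP-40, and even if those washes loosened some septin contacts, you would keep the protein you care about. Free acetate won't acetylate lysines without being activated, so I wouldn't expect the wash to create a signal.

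The fusion is about 90 kDa, so a 7.5% gel should separate it well from the other septins, the largest of which is about 60 kDa. Their acetylation is therefore unlikely to be mistaken for its own, and your mocks will show whether bead contaminants run there. An acetyl-lysine could sit on GFP, but your claim concerns the fusion as a whole, and changing the bait wouldn't alter that. The two antibodies and the BSA series give reasonable support for a statement about what is detectable.

I would use Shs1 itself as the bait, through its existing GFP, on covalently coupled anti-GFP nanobody beads. About 25 µl of slurry per culture, eluted in hot SDS sample buffer, should do. I'm confident this is the right capture, so go ahead and order them.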